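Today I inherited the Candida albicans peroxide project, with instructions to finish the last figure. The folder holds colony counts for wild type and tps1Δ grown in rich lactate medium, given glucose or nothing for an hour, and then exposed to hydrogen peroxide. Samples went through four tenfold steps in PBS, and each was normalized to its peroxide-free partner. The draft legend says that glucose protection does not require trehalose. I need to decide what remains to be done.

I can't keep that legend yet. This mutant dies in PBS, apparently through hypoosmotic shock. Dividing by the peroxide-free count helps only if both samples lose the same fraction, and glucose or peroxide could change that fraction. Even the direction of the effect could be wrong.

I'll compare counts after 20 minutes in PBS, medium and 1 M sorbitol for every strain and treatment. If sorbitol preserves recovery, I'll rerun everything in it, using matched prototrophs and a peroxide dose low enough to show mutant survival moving either way.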